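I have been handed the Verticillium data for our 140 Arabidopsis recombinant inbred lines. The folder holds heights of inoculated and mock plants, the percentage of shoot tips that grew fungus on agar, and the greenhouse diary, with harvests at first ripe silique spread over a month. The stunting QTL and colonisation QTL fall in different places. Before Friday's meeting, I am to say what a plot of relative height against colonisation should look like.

Both measurements can depend on how fast a line develops, and my lines differ by a month. Separate QTL therefore give me no grounds to promise a shapeless cloud.

In this system, slow lines can keep less of their control height and also carry less fungus. Calling relative height H, colonisation C and development time D, the indirect contribution is r(H,D) × r(C,D). If both are around −0.55, I get about +0.3. So my provisional answer is a loose upward trend, with the healthiest-looking lines tending to be the most colonised.

The evidence for those signs is narrow, so I must calculate both correlations here. I will take D from the mock plants' days to maturity, because infection hurries slow lines more than fast ones. Then I will see what is left over:

[r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)].

Bootstrapping lines will give me an interval. A value near zero would mean that timing could account for the trend, though it would not prove cause.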